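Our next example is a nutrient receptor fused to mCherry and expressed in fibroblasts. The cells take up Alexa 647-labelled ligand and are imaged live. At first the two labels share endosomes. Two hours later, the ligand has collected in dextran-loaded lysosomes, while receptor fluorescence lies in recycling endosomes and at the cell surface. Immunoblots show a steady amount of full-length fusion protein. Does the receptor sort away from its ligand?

The usual approach is to read fluorescence as location, and its weakness is that a tag can go dark without going anywhere. That happens to EGFP in acidic lysosomes. It may even stay dark after fixation and storage in neutral buffer, which is why you would permeabilize at neutral pH before interpreting a missing green signal.

But this receptor carries mCherry, which remains fluorescent enough to see at lysosomal pH. If much of it had accumulated beside the ligand, we would expect red lysosomes. An extra set of fixed, detergent-treated dishes would add little, so we can analyse the live images as they are.

Outline the lysosomes in the dextran channel, subtract background, and measure both labels within those outlines at each time point, keeping the settings constant. Do the same for the recycling endosomes. Here, ligand builds up in lysosomes while the receptor appears along the return route, and the blots are consistent with that. The ordinary reading is sound: the two separate, and the receptor mostly recycles.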